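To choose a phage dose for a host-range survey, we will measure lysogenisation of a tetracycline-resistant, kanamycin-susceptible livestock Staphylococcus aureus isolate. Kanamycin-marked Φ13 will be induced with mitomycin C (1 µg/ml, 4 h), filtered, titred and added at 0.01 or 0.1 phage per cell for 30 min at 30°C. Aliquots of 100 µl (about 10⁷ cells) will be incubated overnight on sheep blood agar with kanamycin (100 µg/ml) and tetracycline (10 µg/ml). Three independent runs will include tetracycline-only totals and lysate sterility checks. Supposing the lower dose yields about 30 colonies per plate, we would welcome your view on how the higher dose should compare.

At the lower dose, each plated aliquot represents about 10⁵ phage and 10⁷ cells. Thirty colonies therefore correspond to 3 × 10⁻⁶ per cell, or 3 × 10⁻⁴ per added phage. Recipients do not run short at the higher dose: even with complete adsorption, the infected fraction rises from 1.0% to 9.5%, a factor of about 9.6, and only about 0.5% of cells receive multiple phage. Incomplete adsorption should reduce both yields proportionally, and 30 min at 30°C leaves little time for a second infection cycle before plating.

Spontaneous kanamycin resistance could add a background independent of dose, which lysate sterility checks would miss. To account for much of the count, however, mutants would need a frequency around 10⁻⁶. Kanamycin at 100 µg/ml is tens of times a typical susceptible MIC, and mutants growing normally there should be much rarer, roughly 10⁻⁸ or less, or about 0.1 colony per plate. Respiration-deficient variants can be commoner, but would be pinpoint at most after one night. A recipient-only plate would confirm this cheaply. If the isolate makes β-haemolysin, loss of that halo would also support lysogeny, because Φ13 normally integrates into hlb.

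Mitomycin C carried over in the lysate also rises with dose. Assuming a titre of roughly 10⁹ per ml, the higher dose requires about 1% lysate by volume, giving at most 0.01 µg/ml for half an hour. That is unlikely to affect recovery appreciably, and would become a concern only with a much weaker lysate.

The higher dose should give about ten times as many colonies, roughly 300 per plate, or 3 × 10⁻⁵ per recipient, with essentially unchanged yield per phage. A dose of 0.1 is the better survey choice for detecting less receptive isolates, with an additional tenfold dilution plated to keep counts comfortable.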